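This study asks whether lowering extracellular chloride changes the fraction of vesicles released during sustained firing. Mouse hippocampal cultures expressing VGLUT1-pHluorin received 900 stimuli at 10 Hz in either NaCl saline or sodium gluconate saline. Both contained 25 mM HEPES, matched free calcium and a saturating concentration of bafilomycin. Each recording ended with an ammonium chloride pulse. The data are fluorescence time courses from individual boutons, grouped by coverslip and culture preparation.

Gluconate substitution needs additional controls when the outcome is how far recycled glutamatergic vesicles reacidify. In low chloride, that endpoint becomes sensitive to the buffer taken up during endocytosis. A plateau in gluconate with 25 mM HEPES can disappear with 5 mM HEPES or with methanesulfonate, so equal HEPES would not establish a chloride requirement.

In these recordings, bafilomycin blocks the proton pump in both groups. Retrieved vesicles stay bright whatever their buffer content, and the height of the trace reports cumulative exocytosis. We will therefore use the standard comparison of the two salines.

1. We will subtract background and the prestimulus baseline from each bouton's trace.
2. We will divide by the baseline-subtracted ammonium chloride signal to express release as a fraction of the total labelled pool.
3. We will take the final level as the released fraction and fit the rise to obtain its time constant.
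4. We will average boutons within coverslips and report differences between salines with confidence intervals, treating culture preparation as a blocking factor.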